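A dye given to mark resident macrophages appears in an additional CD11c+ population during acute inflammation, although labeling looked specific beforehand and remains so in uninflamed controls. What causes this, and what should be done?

Most likely, dendritic cells or incoming monocyte-derived macrophages have picked up the dye secondhand. Both can express CD11c, and they probably acquire it by engulfing dying labeled residents and their membrane fragments. This is a familiar problem with lipophilic dyes such as PKH26. Controls stay clean because they have little death or recruitment. In allergen-challenged lung, dendritic cell labeling can be transient, so an endpoint check may miss it too.

Two other causes are worth checking. Leftover dye aggregates can label new arrivals directly, which calls for less dye and a longer wait before challenge. Alternatively, true residents may have changed their markers and moved into another gate, in which case the gating needs revising.

I would separate these in the following order.

- Start with the existing files. A dim smear favors secondary uptake, while resident-level brightness favors a phenotype shift. This is only suggestive, because division also dims residents. Dye in neutrophils supports uptake, but granulocytes and monocytes can stay clean while dendritic cells turn positive. Exclude doublets and dead cells, and check autofluorescence and spillover against an inflamed, undyed sample.

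- Identify the population, setting gates before looking at dye. CD64 and MerTK mark macrophages, CD26 and high MHC II without CD64 suggest conventional dendritic cells, and Ly6C and CCR2 suggest recent recruitment. Add a resident marker, such as high Siglec-F in the airway or Tim-4 in the peritoneum. Run this panel at every harvest, including during active inflammation.

- Test for transfer during preparation. Process labeled tissue together with inflamed, unlabeled CD45.1 tissue. Any dye in the CD45.1 cells was acquired in the tube, so shorten the digest and keep the other steps cold.

- Test for uptake in vivo. Transfer unlabeled congenic monocytes into a labeled host at challenge. Dye in their progeny demonstrates secondary labeling. If a longer wait before challenge removes it, leftover dye was probably responsible.

For now, report the extra population's labeled count and fraction separately, and call cells resident only when they are both dye-bright and phenotypically resident. Check that your results survive stricter exclusion of dendritic cells, which could inflate the resident count. Lowering the dose will not stop transfer from dying cells, so if your conclusion depends on origin, confirm it with shielded bone marrow chimeras or Ms4a3 fate mapping.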